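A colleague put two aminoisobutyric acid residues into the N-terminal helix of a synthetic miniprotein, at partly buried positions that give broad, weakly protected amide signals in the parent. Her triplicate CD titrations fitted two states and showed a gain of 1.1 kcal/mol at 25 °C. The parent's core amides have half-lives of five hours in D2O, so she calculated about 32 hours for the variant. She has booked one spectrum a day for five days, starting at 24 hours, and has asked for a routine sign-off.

Titration curves like hers arise from the summed ellipticity of all the helices. When a loose helix and the core melt over overlapping ranges, they can produce one smooth transition, and strengthening the loose helix shifts it reproducibly. Her sites appear to lie in just such a helix, despite their burial. The fitted gain may therefore be largely local.

The booking should change. If the core half-life stays near five hours, only about 4% of the signal will remain at her first point. She should run both proteins identically, with frequent spectra from about 1 to 15 hours, aiming for rates good to 5%. She should keep two late slots, because experience with this effect is limited and 32 hours remains possible. Rapid one-dimensional spectra immediately after mixing may show greater slowing near the substitutions.

After checking for matched conditions, self-association and EX2 exchange, she should calculate the global gain as RT ln(k_parent/k_variant) from the best-protected core amides only, and report the N-terminal sites separately.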